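Why should a process survive the loss of a part it normally depends on? Human cells deprived of COSMC, a chaperone for a sugar-building enzyme, can still stain faintly for that enzyme's product. A related chaperone probably takes over a little of the work.

Likewise, a phage that needs a particular sugar on Salmonella can still infect mutants whose surface sugar chains are cut short, because the shortening uncovers a protein receptor. In each case, the endpoint can be reached in more than one way.

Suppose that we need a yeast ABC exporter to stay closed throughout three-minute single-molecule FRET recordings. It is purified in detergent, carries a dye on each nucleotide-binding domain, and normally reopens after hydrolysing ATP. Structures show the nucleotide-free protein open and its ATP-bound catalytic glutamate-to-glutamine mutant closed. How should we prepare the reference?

Choosing the mutant would obstruct one path to opening, and any other path would carry on. Hydrolysis corresponds to COSMC or the sugar, while simple reversal of closure corresponds to the spare chaperone or uncovered receptor. We might therefore overestimate how long the reference stays shut. Reversal has no gene of its own to delete, so we must find out how fast it is.

The mutation need not prolong closure at all. Bovine MRP1 reopens after about 30 seconds with or without it, whereas mutant TmrAB has a 24-minute closed half-life. A structure reports abundance and cannot tell us which our exporter resembles. Compare the mutant, wild type with 1 mM orthovanadate, and untreated wild type, starting with 5 mM Mg-ATP and saturating substrate. Measure closed occupancy, since vanadate leaves some transporters mostly open, and bleaching-corrected dwell time. Accept only a well-populated closed state that clearly outlasts both the untreated control and the recording.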